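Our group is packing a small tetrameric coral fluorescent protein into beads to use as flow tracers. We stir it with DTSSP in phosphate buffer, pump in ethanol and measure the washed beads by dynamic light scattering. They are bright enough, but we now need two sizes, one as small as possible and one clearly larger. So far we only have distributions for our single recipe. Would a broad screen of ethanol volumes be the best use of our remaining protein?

Best answer: Spend it on DTSSP timing and dose first, because ethanol ratio may barely move the diameter. Although you might expect crosslinker to halt growth, having more present during desolvation can yield bigger beads.

For the small tracer, add four volumes of ethanol to about 3 mg/mL protein without DTSSP. Pellet for 15 minutes at 15,000 × g and redisperse by sonication in amine-free buffer. Then crosslink with 5 mM DTSSP for one hour at 4 °C, quench with 30 mM Tris at pH 7.4 for 15 minutes, and wash.

For the large tracer, keep the 4:1 ratio and include increasing amounts of DTSSP during assembly. Record each as molar excess per subunit: DTSSP (mM) × subunit mass (kDa) ÷ protein (mg/mL).

There is no established conversion from dose to diameter, and the pattern comes from a single protein, so calibrate replicates against your small tracer in the same buffer. One ethanol ratio on either side of 4:1 will show whether it matters for you. Check yield as well, since unfixed beads may redissolve.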